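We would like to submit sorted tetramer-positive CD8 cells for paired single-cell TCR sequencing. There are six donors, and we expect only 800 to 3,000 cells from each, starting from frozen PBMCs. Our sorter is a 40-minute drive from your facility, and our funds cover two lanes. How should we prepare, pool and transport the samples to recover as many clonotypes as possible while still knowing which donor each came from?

Hashtag each donor, pool, and split across both lanes of a 10x 5′ V(D)J run, assuming you mean chip lanes. Expect paired TCRs from roughly a third to half of sorted cells.

Thaw with DNase, rest for two hours, and add 50 nM dasatinib for 30 minutes. Stain with tetramer, then antibodies, viability dye and TotalSeq-C hashtags. Wash three times before sorting.

Sort all donors into one BSA-coated, low-bind 1.5 mL tube containing 50 µL PBS with 1% BSA, without EDTA. Drive it over on wet ice, aiming to load within two hours. We would spin once and use your sorter counts, since recounting wastes cells.

Book the slot and rehearse with spare CD8 cells. Keep donor DNA too, as genotyping plus the expression library can rescue failed hashtags.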